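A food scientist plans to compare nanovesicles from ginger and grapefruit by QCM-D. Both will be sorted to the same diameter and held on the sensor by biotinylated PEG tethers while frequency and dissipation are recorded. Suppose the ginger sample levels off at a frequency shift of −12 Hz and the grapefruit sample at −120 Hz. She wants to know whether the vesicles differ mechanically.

**Why might the final ΔD/|Δf| values mislead her?**
For tethered liposomes and exosomes, this ratio rises about 40% per tenfold drop in |Δf|. Her vesicles warrant the same precaution, since sparse binding could pass for softness.

**Would linear extrapolation to zero shift remove such a drift?**
No. The intercept would depend on the window fitted.

**What should she compare?**
She should match overtone, normalization, buffer and tether, zero both signals just before binding, and compare both ratios at one shared shift well above noise, such as |Δf| = 10 Hz.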